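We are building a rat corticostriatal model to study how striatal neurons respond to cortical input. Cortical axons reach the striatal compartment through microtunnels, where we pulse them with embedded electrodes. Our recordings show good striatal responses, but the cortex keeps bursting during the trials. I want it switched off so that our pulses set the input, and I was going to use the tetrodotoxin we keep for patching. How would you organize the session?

I would change the drug first. You need those cortical axons to fire, and tetrodotoxin blocks the sodium channels they fire with. Applied on the cortical side, it can wipe out most of the evoked response, probably by creeping into the tunnels. A calculated counterflow is no guarantee in tunnels packed with axons.

Quiet the cortex with 50 µM CPP plus 50 µM CNQX instead. These glutamate antagonists interrupt the excitation that sustains bursts, and an axon exposed to them still conducts.

Run the same stimulus train untreated, after a drug-free medium change, and after cortical dosing. Allow 20 minutes of settling after each change. Hold the striatal medium about 2 mm higher, because the synapses you are measuring also use glutamate. Then compare spike counts 10–300 ms after the pulses, looking for loss of the cortical network response with a surviving striatal one.

Experience with this approach is limited and comes from mouse hippocampal cultures, so verify both outcomes in your first few devices. A shrinking striatal response should prompt a search for antagonist leakage.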